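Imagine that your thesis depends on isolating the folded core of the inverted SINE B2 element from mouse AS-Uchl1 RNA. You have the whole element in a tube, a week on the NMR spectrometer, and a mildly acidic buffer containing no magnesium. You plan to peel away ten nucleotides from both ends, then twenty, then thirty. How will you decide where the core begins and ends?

You need a reference, and the whole element supplies it. Its imino protons give you a fingerprint of its base pairs. Put each fragment's spectrum on top of that one, with buffer, temperature and concentration held equal, and ask whether the core peaks survive and whether any strangers appear.

With this RNA in these conditions, ten and twenty produce no new peaks. At thirty, the native pairing breaks down. You will be tempted to announce that you have cut into the core. But keep shortening just the 3′ end, and the native pattern comes back, in a molecule almost forty nucleotides smaller than your last good one. Take off one more nucleotide, and you see non-native signals.

Why should the intermediate length fail? Perhaps cut strands find new partners, though that is only a guess. Nor can you hand the decision to folding software, which gets one of this RNA's hairpins wrong.

So walk past the failure, move one end at a time, and take finer steps wherever neighbours differ. Then record a NOESY, which connects adjacent pairs, and keep the smallest fragment that reproduces the parent's core connections.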